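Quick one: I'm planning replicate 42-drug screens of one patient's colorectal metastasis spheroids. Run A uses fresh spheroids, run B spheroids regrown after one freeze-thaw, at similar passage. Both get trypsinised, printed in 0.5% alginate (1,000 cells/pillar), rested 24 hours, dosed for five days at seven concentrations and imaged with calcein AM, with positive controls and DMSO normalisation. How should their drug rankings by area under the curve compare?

The main question is whether freezing changes the population being screened. Thawing kills some cells, and a sensitive subclone could be lost or the survivors left stressed. However, run B uses regrown spheroids, so acute membrane damage and stress responses should have passed before dosing. Reordering 42 drugs would require a large, lasting shift in composition linked to drug response. Freezing injury depends mostly on ice formation, cryoprotectant access and fragment size, making such selection unlikely unless recovery is so poor that only a few spheroids refound the culture.

A second possibility is slower growth after thawing, which would make antimitotics and antimetabolites look weaker over five days. DMSO normalisation corrects for overall signal but not for the number of divisions. With recovered cultures at similar passage, though, any growth difference should be small beside the spread between active and inactive drugs, and area under a seven-point curve is fairly tolerant of modest potency shifts. Trypsinisation, alginate printing and calcein staining are shared by both runs and give no particular reason for them to diverge.

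The two rankings should therefore agree closely, with a strong positive rank correlation and largely the same drugs at the most and least active ends. Some swapping is expected among drugs with nearly equal areas, particularly those with flat curves, as in any repeat screen. Run B is a reasonable replicate of run A once the thawed spheroids have resumed their usual growth.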